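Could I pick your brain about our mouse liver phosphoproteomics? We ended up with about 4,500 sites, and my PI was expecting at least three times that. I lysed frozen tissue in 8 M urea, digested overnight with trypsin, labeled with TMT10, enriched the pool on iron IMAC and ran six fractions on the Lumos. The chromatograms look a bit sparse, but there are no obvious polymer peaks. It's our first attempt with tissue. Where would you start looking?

I'd start with how much peptide went into the enrichment, since sparse chromatograms suggest too little phosphopeptide reached the instrument. Reaching 13,000 or more sites is realistic, but usually takes 1 to 2 mg of pooled peptide, or 100 to 200 µg per channel. Measure it after digestion and desalting, because protein assays on liver lysate can mislead.

Next is dephosphorylation, which begins as soon as the blood supply stops. Freeze liver within seconds, pulverize it frozen, and homogenize straight into cold urea with phosphatase inhibitors, such as PhosSTOP plus fluoride and vanadate. Phospho blots against a freshly prepared, rapidly frozen liver will reveal a major loss.

Third is poor capture on IMAC. Liver is rich in lipids, nucleic acids and phosphorylated metabolites that C18 doesn't fully remove. Sonicate, spin, avoid the fat layer, and precipitate with methanol and chloroform. Digest with Lys-C and then trypsin, with urea below 2 M. Desalt before labeling and again after pooling, diluting acetonitrile below 5%, and keep EDTA out of the load. TMT-labeled phosphopeptides can also pass through Fe-NTA in loading buffers that suit unlabeled ones. If that's your resin, try loading in 0.5% acetic acid without acetonitrile, at about pH 3, then washing with 1% TFA in 80% acetonitrile. The benefit may vary with resin and sample, so compare it with your usual buffer on a split labeled pool.

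Your existing data can narrow this down. If fewer than about 80% of identified peptides are phosphorylated, look at the enrichment conditions. High specificity with weak signal suggests low input, dephosphorylation or poor recovery. Run about 1 µg of the unenriched pool too, looking for labeling above 95% with TMT set as variable, and missed cleavages below roughly 25%. Check whether the 4,500 counts only localized, fully quantified sites, and whether you used SPS-MS3, since both lower the number considerably.

Before repeating the plex, enrich 200 µg each of unlabeled liver digest, precipitated liver digest and a trusted cell digest. If all three are poor, suspect the resin or protocol. If precipitation rescues the liver, you have your fix. If all three are good, check recovery with labeled material. Should depth still fall short, pass the flow-through over TiO2, though it can miss labeled phosphopeptides too, and move to 12 fractions, but only once the signal is healthy, as extra fractions won't help a weak sample.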